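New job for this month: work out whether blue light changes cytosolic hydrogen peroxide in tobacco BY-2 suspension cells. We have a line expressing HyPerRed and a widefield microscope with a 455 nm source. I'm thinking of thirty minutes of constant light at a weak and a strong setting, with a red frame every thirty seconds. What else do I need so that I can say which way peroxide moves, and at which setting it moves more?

I should get a line expressing C199S, the probe variant that ignores peroxide, and run it as a reference at both settings from the first session.

My reason comes from budding yeast. There, constant blue light gives a HyPerRed trace that sits still for a couple of minutes and then slides downward while peroxide is building up. Bleaching probably wins out over the brightening. The peroxide is visible only because the sensor loses less signal than C199S does. With the sensor line alone, I could take an increase for a decrease, and I couldn't compare weak and strong light, since each would bring its own rate of fading.

Here is the work in order:

1. Keep the two probes in separate cells, because both are red.
2. Take a red frame of each field before any blue light.
3. Put both lines through the full thirty minutes at each setting, with identical exposures and frame times.
4. Divide each cell's readings by its own first reading.
5. Average the normalized C199S cells for each frame, once for weak light and once for strong.
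6. Divide each normalized sensor reading by the average from the matching frame and setting.

If the result exceeds 1, peroxide has gone up relative to the start. That holds so long as the light costs both probes the same share of their fluorescence.

Making another line takes time, and it's tempting to fit a decay to the sensor traces instead. But a slow change in peroxide could vanish into that fit, so I won't.

Plant cells needn't follow the yeast pattern, which makes step 3 my check as well. If C199S stays so close to its starting value throughout that the drift is much smaller than the response I expect, I can stop at step 4 for those conditions. Otherwise I'll carry on through step 6. The first task this week is to start the C199S transformation.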